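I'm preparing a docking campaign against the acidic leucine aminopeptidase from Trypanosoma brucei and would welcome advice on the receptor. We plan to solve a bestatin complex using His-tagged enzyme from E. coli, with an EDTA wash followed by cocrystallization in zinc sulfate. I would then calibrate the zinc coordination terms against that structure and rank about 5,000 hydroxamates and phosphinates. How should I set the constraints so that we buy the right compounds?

Hold off on the calibration until you know which ions bestatin is touching. This enzyme can emerge from an EDTA-then-zinc preparation with both sites occupied by another metal, most probably manganese. Fitting zinc terms to manganese coordination could bias your entire ranking, and a strong anomalous peak near 1 Å would give no warning.

1. Excite the cocrystal at 0.98 Å and record its X-ray fluorescence, then repeat with surrounding solution alone. The manganese line is at 5.90 keV and the zinc line at 8.64 keV.
2. If zinc beats the blank and is the sole transition metal, accept it where the anomalous peak is strong and the geometry suitable.
3. If not, collect 0.98 and 1.305 Å datasets from that cocrystal with Friedel pairs unmerged. Compare anomalous difference maps made with refined phases and matching cutoffs.
4. Read each site separately. A fall of about four fifths at 1.305 Å indicates zinc. A gain of about half fits manganese, provided fluorescence shows no other candidate. Something in between may be a mixture.

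The crystal cannot establish the metal used in living parasites. Derive your constraints for the element you find, and only then rank the library.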